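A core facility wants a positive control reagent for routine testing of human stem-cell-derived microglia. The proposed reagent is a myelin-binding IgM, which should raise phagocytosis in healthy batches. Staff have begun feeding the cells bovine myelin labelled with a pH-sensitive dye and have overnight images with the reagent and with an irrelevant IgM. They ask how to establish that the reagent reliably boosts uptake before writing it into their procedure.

Most people would divide the reagent's signal by that of the irrelevant IgM. Following the signal to its source shows why this is insufficient.

After background subtraction, fluorescence is approximately the product of cell number, uptake per cell and brightness per unit of ingested myelin. Call this product K for untreated cells on a given plate. Vehicle wells give V = K. The reagent changes uptake by a factor r, giving T = Kr, and the irrelevant IgM changes it by s, giving C = Ks.

Dividing T by C removes K but leaves r/s. Control IgM can depress myelin uptake, so s cannot be assumed to equal 1. If it were 0.8, an inactive reagent would score 1.25. Only vehicle separates the unknowns, because T/V = r and C/V = s. The procedure follows.

1. Since K varies between plates, put all three conditions on each, with cells, myelin and matched, preservative-free buffers.
2. Dose both antibodies equally, for example at 20 and 80 µg/mL. Provide complement with 0.5% serum that has not been heat-inactivated.
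3. Image every two hours for 24 hours and integrate the background-subtracted curves.
4. Calculate all three ratios within at least three independent experiments. Since effects multiply, estimate confidence intervals from their logs. Test each antibody's vehicle-normalized dose slope against zero.
5. Accept stimulation only when the T/V interval lies above 1, and specificity only when T/C also passes. Report C/V with them.
6. Verify that enhancement disappears with unrelated membranes and weakens under Fc blockade. Cytochalasin D abolishes basal uptake too, so it establishes only internalization.
7. Confirm with CNPase in lysates, retaining both controls, because s can differ between readouts and durations.

Evidence for suppression comes from a single laboratory and product and may not extend to these cells. The facility should measure s, and try a second nonbinding IgM if it differs from 1.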